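To turn human cells into dopamine neurons, researchers supply transcription factors and a conversion medium. The standard medium, with its chemical cocktail, is also used for fibroblasts, but it makes glial progenitors look unpromising. They do far better in a simpler one, possibly because they start closer to neurons.

Neuroscientists seeking a doughnut-shaped pattern in grid-cell activity must choose which moments to analyse. Keeping the busiest favours recordings, while random picks favour simulations that lack oscillations. In both fields, an apparently neutral choice suits one contender.

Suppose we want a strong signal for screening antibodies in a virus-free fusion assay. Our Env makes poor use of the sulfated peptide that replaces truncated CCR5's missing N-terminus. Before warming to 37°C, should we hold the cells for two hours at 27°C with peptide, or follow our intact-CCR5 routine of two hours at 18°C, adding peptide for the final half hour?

The second option borrows conditions from a different candidate, and borrowed conditions shortchange whatever works best elsewhere. The hold corresponds to the medium or sampling rule, and truncated CCR5 to the disadvantaged contender. Its signal would be needlessly faint, leaving little room to detect blocking.

The analogies cannot supply the right schedule. In this system the peptide binds quickly, but the truncated receptor then appears to need hours to engage, and to need bound peptide while doing so. It also engages poorly at 18°C.

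Take the first option. Add 200 μM peptide as you combine the cells, and hold for two hours at the warmest temperature that prevents fusion, about 27°C. Then give them two hours at 37°C with the peptide still present.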